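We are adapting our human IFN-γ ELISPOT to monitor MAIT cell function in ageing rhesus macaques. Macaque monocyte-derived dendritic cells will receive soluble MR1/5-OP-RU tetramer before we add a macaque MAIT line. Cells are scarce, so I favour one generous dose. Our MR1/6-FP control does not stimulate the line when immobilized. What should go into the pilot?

Spend the pilot cells on matched titrations of both tetramers, from about 0.01 pM through your generous dose, with dendritic cells throughout. Immobilized reagent bypasses uptake, and concentrated MR1/6-FP can become stimulatory when dendritic cells handle it. That behaviour is documented for just one clone, so your macaque system needs its own check.

Compare each control dose against wells containing both cell types without tetramer, watching for a late rise. For monitoring, adopt a concentration that leaves 6-FP at that baseline while 5-OP-RU gives a clear, submaximal signal.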